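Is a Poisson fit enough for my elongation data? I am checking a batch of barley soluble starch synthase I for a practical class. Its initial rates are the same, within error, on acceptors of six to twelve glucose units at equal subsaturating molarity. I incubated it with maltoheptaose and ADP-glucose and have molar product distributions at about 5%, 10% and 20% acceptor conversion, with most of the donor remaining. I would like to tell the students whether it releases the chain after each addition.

Yes, a Poisson comparison is appropriate here.

It becomes misleading when products behave differently from the starting acceptor. That is a concern with barley granule-bound starch synthase, which speeds up and appears to become processive at about eight glucose units, leaving maltoheptaose right on a boundary. You have soluble synthase I, and your rates are flat across the lengths these early reactions will populate. A distributive model built from those rates simply reduces to the Poisson distribution, so use the samples you already have.

1. For each sample, divide the molar amount of each chain by the total, including unreacted maltoheptaose. Let j be the number of added glucoses, so the starting acceptor has j = 0.

2. Calculate the mean number of additions, m, by multiplying each mole fraction by j and summing.

3. Calculate the expected fractions from P(j) = exp(−m) × m^j / j!. Overlay them on the observed fractions, allowing for integration error in the smallest peaks.

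4. Divide the amount of product with two or more additions by the amount of all extended product. At low fractional conversion x, release after every transfer predicts about x/2. For your samples, that means roughly 2.5%, 5% and 10%, with the exact values slightly higher.

5. Plot that fraction against conversion and extrapolate to zero. A distributive enzyme gives an intercept of zero within error, because a second addition requires a second encounter with a product that is initially very rare. A clearly positive intercept would support repeated transfers in one encounter.

If the distributions match and the line passes through the origin, tell the class that the enzyme behaves distributively on maltoheptaose under these conditions. That is the expected behavior for soluble starch synthase I. With plenty of donor left, redistribution by the reverse reaction should be minor, and you have no need for another starting acceptor.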